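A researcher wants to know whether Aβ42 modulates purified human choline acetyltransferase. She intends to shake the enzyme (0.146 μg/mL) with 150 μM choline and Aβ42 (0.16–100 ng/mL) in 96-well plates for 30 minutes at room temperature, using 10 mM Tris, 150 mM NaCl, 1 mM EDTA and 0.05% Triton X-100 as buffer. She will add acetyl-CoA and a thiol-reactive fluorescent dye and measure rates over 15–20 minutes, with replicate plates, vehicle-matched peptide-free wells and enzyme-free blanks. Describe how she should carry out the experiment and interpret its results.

Let's put the quantities on the board. We have roughly 2 nM enzyme and 0.035 to 22 nM Aβ42. An enzyme this dilute can be lost to plastic or the air interface during shaking, so we should ask whether any added protein would rescue it and appear to activate it.

For that to happen, the peptide must provide protection that the buffer doesn't. But 0.05% Triton is 500 μg/mL, above its critical micelle concentration and 5,000 times the mass of our highest peptide dose. It already occupies those surfaces in every well. Carrier proteins are usually added at 100 μg/mL or more, so another 0.1 μg/mL is unlikely to contribute much. A scrambled peptide is a useful comparison for sequence specificity, but we have little reason to expect a carrier artefact.

We also need the fluorescence to track the rate. Aβ42 has no cysteine to react with the dye, but reducing agents in the enzyme stock would consume it and add background. We keep those negligible and use a coenzyme A standard curve to confirm a linear response.

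So she can run the experiment as planned. We prepare fresh peptide dilutions consistently in low-binding tubes, hold the pH near 7.4 and match the vehicle throughout. After the 30 minute incubation, we add acetyl-CoA and dye, for example at 10 and 15 μM, and read immediately. We fit the early linear slopes, subtract the enzyme-free slopes, normalise to each plate's peptide-free wells and plot against log dose. A reproducible dose-dependent rise means that Aβ42 enhances the enzyme's activity under these conditions, a fall means inhibition, and a flat curve means no detectable modulation over this range. If the response plateaus, we report its maximum and half-maximal concentration, treating the latter as an apparent potency because peptide and enzyme concentrations are comparable.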